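Products that share a name need share only what their makers control, so results can jump when the supplier changes. Pure, intact lactoferrin, a milk protein, can inhibit yeasts much less than ordinary dairy-derived powder does. The powder probably owes its strength to fragments, so buying a better grade can lose the activity.

Fucoidan, a sulfated seaweed carbohydrate, varies even more. Some powders contain none that is detectable, despite showing carbohydrate bands in an infrared spectrum. Only tests for the defining components reveal which lots are worth studying.

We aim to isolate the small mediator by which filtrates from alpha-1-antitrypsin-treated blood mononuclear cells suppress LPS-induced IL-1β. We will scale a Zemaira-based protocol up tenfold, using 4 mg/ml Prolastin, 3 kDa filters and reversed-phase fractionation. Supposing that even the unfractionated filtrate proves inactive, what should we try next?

Scale is the conspicuous change, but the starting material also has a new maker, and an unspecified property may have been left behind. Prolastin would then resemble the intact lactoferrin, authentic but weak. We could spend weeks hunting for losses of a mediator that was never generated. As with fucoidan, the input needs testing, although here for chemical state and not identity.

Measure free thiols first. Filtrate activity tracks the protein's uncapped Cys232, which probably contributes to it. Zemaira is purified under reducing conditions and has much of this form, whereas Prolastin has little and should give almost no suppression, despite the opposite ranking in ATP-triggered release. Buffer exchange will not free the residue.

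Assay both products, then compare them at the original scale within donors, measuring filtrate thiols immediately. Active filtrates contain around 7 µM, which is a guide and not a cutoff. Scale up only a lot whose filtrate suppresses release.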